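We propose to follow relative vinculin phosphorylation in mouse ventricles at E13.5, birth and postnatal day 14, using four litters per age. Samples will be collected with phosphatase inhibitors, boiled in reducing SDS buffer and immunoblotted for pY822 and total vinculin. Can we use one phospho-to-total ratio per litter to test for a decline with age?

Review: Dividing by a "total" raises the question of whether its detector overlooks some forms, as DNA markers for livestock Staphylococcus aureus overlook a Chinese animal lineage. That requires the recognised feature to be missing or hidden. In fixed developing heart, V9131 and V4505 do miss cytoplasmic pY822 puncta, possibly because of conformation, so image ratios compare different pools.

Your samples, however, are denatured. Both pools are unfolded and run in the same band, and the band ratio is an appropriate measure of the relative trend.

Go ahead with one value per litter. Distribute the ages across gels, quantify unsaturated bands, and compare the ratios with litter as the replicate. Expect them to fall by day 14.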